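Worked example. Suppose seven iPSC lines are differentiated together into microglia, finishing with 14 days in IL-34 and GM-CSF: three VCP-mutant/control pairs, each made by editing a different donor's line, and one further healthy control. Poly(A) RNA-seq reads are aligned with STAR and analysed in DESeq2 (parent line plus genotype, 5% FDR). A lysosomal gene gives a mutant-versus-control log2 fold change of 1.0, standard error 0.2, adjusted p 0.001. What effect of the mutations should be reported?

Let's suppose we report this gene and it later proves wrong, although every check looked fine. Where could the error have entered? We might first suspect shared ancestry, since the two members of an isogenic pair are not independent. But when we write out the model, parent line absorbs each donor's baseline, and genotype is estimated from differences within pairs. Shared background therefore cancels. The seventh line, from a further donor, has its own baseline term and adds essentially nothing to the genotype contrast, so it cannot create the difference either.

Going back another step, we reach something the model cannot see: an edited clone might carry an unrelated change, or happen to differentiate into more activated microglia. Lysosomal genes could respond to either. For one odd clone to produce an average log2 change of 1.0, however, it would need roughly an eightfold shift while the other pairs stayed flat. That disagreement would tend to raise the dispersion and give a standard error well above 0.2. We would instead need a similar artefact following genotype across three separately edited donors. The lines were differentiated together, and nothing described suggests such a bias. If the mutations themselves consistently alter cell state, that is part of their effect.

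Now we can check the numbers. Dividing 1.0 by 0.2 gives a Wald statistic of 5, which is compatible with an adjusted p of 0.001 after testing thousands of genes. The approximate 95% interval is 0.6 to 1.4 on the log2 scale.

We should report that the VCP mutations raise this gene's transcript abundance about twofold relative to isogenic controls in these iPSC-derived microglia, with a 95% interval of roughly 1.5-fold to 2.6-fold and an adjusted p of 0.001. This is the average effect across the three pairs.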